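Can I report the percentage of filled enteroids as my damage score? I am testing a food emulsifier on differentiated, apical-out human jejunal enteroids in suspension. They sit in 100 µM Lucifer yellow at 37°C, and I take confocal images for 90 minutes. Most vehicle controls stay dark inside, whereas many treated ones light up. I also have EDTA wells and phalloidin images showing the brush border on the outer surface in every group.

Yes, that score suits your experiment. Brightness becomes misleading in differentiated basal-out enteroids, where apical pumps, probably BCRP, can drive Lucifer yellow into a sealed lumen. Those cultures may need a preload and retention test, although support is limited and reports differ, so anyone using them should check their own controls.

Your brush border faces outward, which means the pumps send dye back to the bath. Filling therefore points to a leak, just as you assumed.

For each enteroid, choose a section through the middle and divide the interior intensity by the intensity of the nearby medium. Keep the imaging settings fixed and the assay medium supplied with calcium. Confirm that vehicle controls remain dark through 90 minutes and that enteroids fill after about 30 minutes with EDTA in excess of the divalent cations. Pick a threshold separating those controls, apply it to every group, and report the percentage above it for each independent culture. List any small, round, thin-walled enteroids separately, since their barriers may be immature regardless of the emulsifier.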